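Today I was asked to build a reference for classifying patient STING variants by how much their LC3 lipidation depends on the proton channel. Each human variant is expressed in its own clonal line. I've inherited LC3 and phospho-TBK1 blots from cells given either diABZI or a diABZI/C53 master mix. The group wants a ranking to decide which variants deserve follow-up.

First I need to redo the treatments, withholding C53 until each variant's Golgi localization peaks but lipidation has yet to start. The master mix may have parked STING in pre-Golgi puncta, so I could end up ranking sensitivity to a transport block. Phospho-TBK1 can't reassure me, because those puncta signal too.

I'll time each line using STING and GM130 staining, and rank only those where confocal images confirm Golgi passage under delayed C53. Since labs report conflicting findings on this block, I'll also look at master-mix cells myself.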